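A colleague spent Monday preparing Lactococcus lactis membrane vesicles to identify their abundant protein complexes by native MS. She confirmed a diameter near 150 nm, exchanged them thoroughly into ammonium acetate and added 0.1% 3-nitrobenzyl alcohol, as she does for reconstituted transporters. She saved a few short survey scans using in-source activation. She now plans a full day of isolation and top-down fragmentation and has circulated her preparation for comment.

Make a fresh aliquot with 5% (v/v) glycerol in place of the nitrobenzyl alcohol, using 500 mM ammonium acetate and about 300 μg/mL total protein.

Her usual additive makes sense for reconstituted transporters, where each protein may have to escape from as many as 1,000 lipids. A cell-derived membrane has nearer 30–50 per protein, so a weaker supercharger should release its complexes. The greater threat here is that protein-packed vesicles clump. Brief surveys cannot show whether the spray will survive the roughly 2,000 microscans behind one fragmentation spectrum. Glycerol, which native MS cleanup ordinarily discards, provides both mild supercharging and membrane stabilization.

Before committing the day, she should run aliquots with and without glycerol using matched emitters and identical source conditions, with only about 5 V in the collision cell. Success means more resolved complexes and a signal that holds for a complete acquisition. The same criteria should guide any change in concentration.

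Support for this recipe is limited, and glycerol has not been shown to outperform stronger agents directly. Her existing sample would make a useful third condition.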